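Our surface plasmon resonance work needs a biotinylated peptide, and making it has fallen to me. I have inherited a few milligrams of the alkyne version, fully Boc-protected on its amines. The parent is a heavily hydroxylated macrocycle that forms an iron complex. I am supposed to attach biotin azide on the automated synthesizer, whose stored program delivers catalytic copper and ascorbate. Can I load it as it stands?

The iron complex tells me to write a copper ligand into the program now. Capping the amines leaves all those hydroxyls and amides, which could tie up the catalyst and give me no conjugate at all. I will load copper(I) iodide already mixed with 2,2′-bipyridine, guessing 0.2 equivalents apiece, and deliver 0.4 equivalents of ascorbate under argon. The explanation is unproven and other chemists' experience is uneven, so I will compare pinches of peptide with and without ligand by LC-MS before committing the rest.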